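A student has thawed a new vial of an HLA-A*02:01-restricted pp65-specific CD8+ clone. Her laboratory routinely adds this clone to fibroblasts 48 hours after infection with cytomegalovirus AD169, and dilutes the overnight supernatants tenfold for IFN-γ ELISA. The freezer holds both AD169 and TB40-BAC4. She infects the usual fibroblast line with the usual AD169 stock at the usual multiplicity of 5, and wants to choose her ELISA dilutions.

**1. What is the usual way to choose dilutions, and where does it fail?**

One brackets the dilution that worked before. This can fail after a move to a clinical-like strain. With TB40-BAC4, A2-restricted pp65 recognition can be at background when T cells arrive at 48 hours, despite IFN-γ pretreatment and the absence of US2, US3 and US6. Its remaining US11 probably suffices when pp65 is less plentiful.

**2. Does that concern apply to her plate?**

No. She is still using AD169, which delivers abundant pp65 for presentation before evasion takes hold. Her laboratory's experience is a fair guide, so she can run fivefold, tenfold and twentyfold dilutions. She should include uninfected and peptide-loaded targets and report (infected − uninfected) / (peptide-loaded − uninfected).

**3. Could she use her result to plan for the other stock?**

She would need a separate pilot. Findings with clinical-like strains differ among laboratories, and continuous co-culture with engineered T cells can give responses. She should vary timing, dose and effectors individually, starting with undiluted supernatants.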